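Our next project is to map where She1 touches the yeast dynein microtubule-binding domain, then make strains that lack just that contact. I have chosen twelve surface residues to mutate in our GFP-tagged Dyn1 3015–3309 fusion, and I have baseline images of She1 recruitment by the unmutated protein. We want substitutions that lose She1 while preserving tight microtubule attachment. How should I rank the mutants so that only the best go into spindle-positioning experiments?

Rebuild the parent construct before making any mutants. Insert Dyn1 3097–3220 into seryl-tRNA synthetase, flanked directly by 23 residues of that enzyme's outgoing helix and 29 of its return helix. For sites in the stalk, choose the 3019–3309 fusion instead, lock its 85:82 helix register with a K3077C/A3250C disulfide, and keep it away from reductants.

Your present parent starts four residues earlier and acts like the weak 89:82 register. It can recruit less She1 even at equal occupancy, leaving little signal to lose. It also cannot show that a mutant preserves strong binding.

Determine each protein's microtubule affinity from fraction bound = Bmax × T/(Kd + T), keeping polymerized tubulin T in excess. The unmutated graft should give around 1 µM. Discard mutants that bind much more weakly.

Digest microtubules with fresh subtilisin (1–2 mg/ml, 60–75 minutes, 37 °C), and verify that She1 alone no longer binds. At fixed She1, titrate each remaining mutant and rank recruitment at matched bound GFP.

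Because the graft's conformation is inferred from affinity, test finalists in whole motor domains, without nucleotide and with ATP plus vanadate, before building strains.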